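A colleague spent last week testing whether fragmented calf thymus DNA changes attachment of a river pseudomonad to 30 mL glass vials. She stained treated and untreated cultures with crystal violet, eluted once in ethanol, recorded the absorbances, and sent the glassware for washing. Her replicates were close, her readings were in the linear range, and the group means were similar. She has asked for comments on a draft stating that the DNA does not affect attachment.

A single ethanol elution is the customary procedure, but it compares groups fairly only when they release the same fraction of their bound dye. Added DNA can produce a layer that keeps more stain on the glass, hiding an increase. Her precision and linearity checks concern the liquid in the cuvette and say nothing about what went to the sink with the vials. For now, the draft can claim only that ethanol-extractable dye did not detectably differ.

She should repeat the experiment, adding sterile vials with and without DNA as blanks. Each vial needs three water washes, two minutes in 0.05% crystal violet, and three further washes. She should then shake it gently for one hour with 5 mL of ethanol, ensuring contact with the full ring, and read the extract at 570 nm.

The essential change comes next. She should keep the drained vials, inspect them on a white background, and elute every one for another hour in 5 mL of 10% (v/v) acetic acid. Controls and seemingly clean vials get the same treatment. These extracts are read at 570 nm against acetic acid. Any remaining color calls for further acid rounds in all groups until readings approach the blank.

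Separate standards in ethanol and acid will let her convert each reading to mass by multiplying blank-corrected absorbance by dilution factor and volume, then dividing by the appropriate slope. The masses sum to total dye, and the ethanol mass over that total estimates recovery.

The revised draft should compare both fractions and give a confidence interval for the difference in totals. Staining can be called unchanged if that interval excludes meaningful effects. That remains possible, since it is unclear how widely unequal retention occurs. If the total rises, she should verify cell numbers separately, because DNA and other matrix components also take up the stain.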